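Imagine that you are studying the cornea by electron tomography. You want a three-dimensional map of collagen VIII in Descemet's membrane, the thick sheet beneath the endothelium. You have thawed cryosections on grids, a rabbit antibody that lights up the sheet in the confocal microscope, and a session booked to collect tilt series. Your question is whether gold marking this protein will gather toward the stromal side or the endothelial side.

Before you label those grids, think about what has to enter that sheet. It is tightly cross-linked matrix. Your fluorescent secondary got in, but an antibody attached to 12 nm gold may largely stay out, and tomography can only locate particles that are there.

So build three layers. Block with IgG-free BSA, never goat serum, and apply your rabbit primary overnight in the cold. Wash, then add unconjugated goat anti-rabbit IgG for two to three hours, initially at your fluorescent secondary's concentration. Wash again and add gold anti-goat, about 1:15, for two hours before the final wash and fixation. Notice that the gold recognizes the middle antibody. We think this bridge reaches hidden primaries and gives the gold more handholds within reach.

You pay with up to 10–15 nm of extra distance, which hardly matters across micrometers. Neither the mechanism nor the generality is settled, so count particles on a two-layer grid too, and on grids lacking primary or bridge. Use your tomograms to check how deep the label goes.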